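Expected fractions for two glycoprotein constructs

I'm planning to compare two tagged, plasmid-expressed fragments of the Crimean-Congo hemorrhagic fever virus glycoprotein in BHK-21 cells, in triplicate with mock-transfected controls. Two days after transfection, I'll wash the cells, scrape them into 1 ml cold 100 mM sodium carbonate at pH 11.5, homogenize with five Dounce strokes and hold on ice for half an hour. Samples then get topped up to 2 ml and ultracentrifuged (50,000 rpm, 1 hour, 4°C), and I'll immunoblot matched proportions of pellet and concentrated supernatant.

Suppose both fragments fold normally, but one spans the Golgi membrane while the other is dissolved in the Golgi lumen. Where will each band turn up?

The key detail is the carbonate at pH 11.5. In a neutral buffer, Golgi membranes would reseal into vesicles and carry their soluble contents into the pellet, making both fragments look membrane-bound. Alkaline carbonate opens those vesicles into sheets, releasing lumenal proteins and stripping most peripheral ones while leaving membrane-spanning proteins in the bilayer.

Could the soluble fragment still pellet inside unbroken cells or as aggregates? Five Dounce strokes would be gentle on their own, but the cells also spend half an hour in a strongly alkaline solution that disrupts them and their organelles. Substantial trapping is therefore unlikely. You have specified normal folding, so there is no reason to expect a large pool of existing aggregates, and high pH generally keeps proteins dispersed by giving them a net negative charge. These effects might leave a faint pellet band, but they should not reverse the distribution.

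An hour at 50,000 rpm is ample to collect the membrane sheets from 2 ml, while a soluble glycoprotein fragment will largely stay in solution. Because you are loading matched proportions, you can compare the band intensities directly.

**The membrane-spanning fragment will turn up mainly in the pellet, and the lumenal fragment mainly in the concentrated supernatant.** The mock-transfected samples should show no specific tag band in either fraction.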